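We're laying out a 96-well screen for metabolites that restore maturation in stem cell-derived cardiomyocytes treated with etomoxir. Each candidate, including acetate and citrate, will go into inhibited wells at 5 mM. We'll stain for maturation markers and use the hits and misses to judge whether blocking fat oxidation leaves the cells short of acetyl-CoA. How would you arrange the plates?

Give acetate and citrate their own wells without etomoxir, beside pH- and sodium-matched vehicle, across three differentiations. At 5 mM, both suppress mouse airway differentiation markers, possibly by feedback on fat oxidation, so misses could hide rescues. Results vary by lab, so check your markers before measuring metabolites, and lower any suppressive dose. Count misses only at tolerated doses that restore acetyl-CoA.

Also test whether restricting cytosolic acetyl-CoA production, which can reduce airway ciliation, mimics etomoxir. Verify depletion and try SLC25A1 knockdown or BMS-303141 before concluding otherwise. Start with the paired plates.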